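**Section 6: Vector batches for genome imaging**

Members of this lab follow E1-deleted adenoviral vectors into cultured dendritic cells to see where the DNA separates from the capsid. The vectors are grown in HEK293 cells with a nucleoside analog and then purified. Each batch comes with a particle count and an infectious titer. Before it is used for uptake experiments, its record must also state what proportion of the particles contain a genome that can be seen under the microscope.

A batch hurriedly made with EdC and recorded as mostly labeled would probably contain almost no visible genomes, and its dark capsids could be mistaken for ones that had released their DNA. EdC fails to label adenoviral DNA usefully in HEK293 and HER911 cells despite ongoing replication.

1. **Use 5-vinyl-2′-deoxyuridine (VdU).** These cells incorporate it into viral DNA. This choice matters most, because no later treatment makes up for missing label.
2. **Pair it with acridine orange–6-methyl-tetrazine (AO-6MT).** Intercalation greatly accelerates the reaction, allowing detection where conventional tetrazines fail.
3. **Pilot on producer-cell coverslips.** Pulse with up to 50 µM VdU from 16 to 20 hours after infection. Progeny still form at that concentration, but compare infectious yield with unlabeled cultures to learn the cost.
4. **Prepare the cells.** Use 3% paraformaldehyde for 15 minutes to fix, 25 mM ammonium chloride for 10 minutes to quench, and 0.5% Triton X-100 for 5 minutes to admit antibodies.
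5. **Stain viral DNA-binding protein (DBP) in red or far-red.** Acridine orange occupies the GFP channel. Follow with fresh 50 µM AO-6MT in PBS for 4 hours at 37°C.
6. **Inspect before scaling up.** Signal must match DBP and exceed that of infected, probe-treated cells without VdU. Unstained compartments beside a working positive control suggest that the analog never went in.
7. **Label the batch from 4 hours until harvest with 50 µM VdU.** Early withdrawal would miss the late DNA that is preferentially packaged.
8. **Stain purified particles on polylysine coverslips.** Fix, quench, immunostain hexon, and add AO-6MT as before. Skip heat opening, which this probe does not need.
9. **Record click-positive hexon spots divided by total hexon spots.** Set the threshold on identically stained unlabeled particles. Uptake experiments need this baseline because some capsids may be dark from the start.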